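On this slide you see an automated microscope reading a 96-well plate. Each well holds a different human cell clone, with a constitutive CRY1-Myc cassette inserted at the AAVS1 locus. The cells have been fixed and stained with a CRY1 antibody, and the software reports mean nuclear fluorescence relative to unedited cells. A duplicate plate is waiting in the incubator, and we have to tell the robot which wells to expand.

Do not give the robot a brightness threshold, even a preliminary one. This stain adds native and introduced CRY1 together. Because CRY1 represses its own gene and those of its protective PER partners, an active clone's nuclei may be dimmer than unedited nuclei despite far more transcript. Expand all Myc-positive wells, verify full-length protein by blot, and select for consistently reduced DBP mRNA against controls. A drop in protein is only sparsely documented, so dimness earns no preference either. Plot brightness against DBP afterward to see how your own cells behave.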